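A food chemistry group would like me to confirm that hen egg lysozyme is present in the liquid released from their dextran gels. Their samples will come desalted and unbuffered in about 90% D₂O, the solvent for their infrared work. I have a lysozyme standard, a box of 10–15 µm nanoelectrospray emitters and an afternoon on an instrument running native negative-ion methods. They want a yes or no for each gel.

Ordinarily I'd spray the samples as supplied and just allow for the deuterium mass, but that could give a false no for every gel. From unbuffered 90% D₂O and emitters this wide, a small basic protein's negative-ion signal vanishes. Dextran is largely spared, so good sugar peaks would be no reassurance.

Why does the protein go missing? Sodium adducts increase in D₂O even after desalting, and they probably thin the signal out over many peaks. Poorer spraying or desolvation could be the cause instead. I needn't settle that, because my choices are the same either way.

I'll switch to positive mode, locate the lysozyme peaks with the standard, and look for them in each sample. Should negative ions be required, I'll get emitters of about 1 µm, which recover resolved peaks for an isolated protein. That benefit isn't established for mixtures, so I'd check matched H₂O and D₂O aliquots under identical conditions for losses exceeding isotope broadening.

Each gel gets its yes or no from the positive-ion run.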